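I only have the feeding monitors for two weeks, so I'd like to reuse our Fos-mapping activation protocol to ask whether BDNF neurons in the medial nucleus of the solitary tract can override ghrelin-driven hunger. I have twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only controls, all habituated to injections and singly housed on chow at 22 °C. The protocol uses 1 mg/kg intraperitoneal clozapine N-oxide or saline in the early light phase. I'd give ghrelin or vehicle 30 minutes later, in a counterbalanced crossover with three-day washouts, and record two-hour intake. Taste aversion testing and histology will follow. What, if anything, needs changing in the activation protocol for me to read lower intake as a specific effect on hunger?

Lower intake indicates reduced hunger only if the activated mice remain as able to eat as the controls.

Effects of clozapine N-oxide itself, including conversion to clozapine, are covered by the mCherry group. The early light phase gives little baseline intake to suppress, but the relevant comparison is under ghrelin, which should raise intake well above that floor. Three-day washouts are long relative to the action of either drug, and counterbalancing distributes order effects. Four sessions, on days 1, 5, 9 and 13, fit the fortnight with almost no room for a repeat.

That leaves the strength of activation. A dose suited to Fos mapping need only activate neurons robustly, whether or not the animal behaves normally. The medial solitary nucleus also regulates cardiovascular function, breathing and heat production, so driving it with 1 mg/kg could cause lethargy or hypothermia, particularly in singly housed mice at 22 °C, well below thermoneutrality. Such effects would occur only in hM3Dq mice given the drug, exactly where reduced hunger is predicted, and the monitors would record both as less food eaten.

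The planned follow-ups cannot separate these readings. Histology confirms targeting, and taste aversion tests for malaise, but a mouse can be cold or inactive without forming an aversion. Impairment at this dose is only a risk, yet nothing stated excludes it, and it would overturn the interpretation.

The dose should therefore be established before the monitor fortnight begins. In home cages, compare saline with approximately 0.1, 0.3 and 1 mg/kg in several hM3Dq mice, giving ghrelin as planned and matching drug exposure in controls. Weigh chow by hand, and record movement and body temperature over the same two hours. Then run the otherwise unchanged crossover at the lowest dose that reduces intake while leaving the mice warm and normally mobile. If no dose separates these effects, the result should be reported as suppression of ghrelin-driven feeding, without a claim of specificity for hunger.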